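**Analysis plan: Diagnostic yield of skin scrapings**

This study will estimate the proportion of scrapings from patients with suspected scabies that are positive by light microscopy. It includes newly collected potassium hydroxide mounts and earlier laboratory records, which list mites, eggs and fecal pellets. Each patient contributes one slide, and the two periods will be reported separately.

**Classification.** The customary checklist can miss slides containing only cut mites or hatched shells. Readers trained on reference images will therefore score five categories at 100×: substantially whole mites with mouthparts, complete eggs, piled pellets, mite fragments (mouthpart pieces, body pieces or legs) and shell fragments (split shells, halves, slivers or scraps). Slivers and scraps will be photographed and reread. Pellets alone will require agreement between two experienced readers.

**Estimates.** Yield will equal slides with at least one accepted category divided by slides examined. We will recalculate it ignoring all fragments, and then ignoring only slivers and scraps. Omitting fragments could forfeit up to about a third of positives, but this is uncertain, so no fixed multiplier will be applied.

**Earlier records.** We will ask readers whether they counted fragments and reread surviving slides. Unless fragments were reliably included or rereading is possible, yield will be presented as a lower bound. Remaining entries will read "no mites, eggs or pellets recorded; fragments not separately recorded". No negative result will be taken to exclude scabies.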